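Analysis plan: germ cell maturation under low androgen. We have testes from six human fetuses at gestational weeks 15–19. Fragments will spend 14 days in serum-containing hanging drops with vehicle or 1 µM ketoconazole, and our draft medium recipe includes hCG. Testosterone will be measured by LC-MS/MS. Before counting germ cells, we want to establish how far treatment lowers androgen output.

We will remove hCG from the base medium because it can mask ketoconazole's suppression, reserving 1 IU/mL for a separate responsiveness arm. Even at these ages, unstimulated tissue makes enough testosterone to reveal inhibition. Medium will be collected every 48 hours and pooled per fragment over 14 days. Suppression equals 100 × (1 − treated/mean vehicle value from the same fetus), with tests paired by fetus. We expect a fall of roughly a third. Because results vary between laboratories, the analyst must confirm suppression before interpreting germ cell counts.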